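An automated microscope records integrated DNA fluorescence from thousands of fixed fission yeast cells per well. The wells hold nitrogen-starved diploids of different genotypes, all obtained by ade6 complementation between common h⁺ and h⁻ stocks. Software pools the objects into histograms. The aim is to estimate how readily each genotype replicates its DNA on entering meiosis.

Let f be the fraction of objects that are single cells expressing one mating type, which should remain 2C. Let m be mated or clumped objects scored as replicated. If the remainder replicate with probability p, the apparent replicated fraction is approximately

R = (1 − f − m)p + m.

Selection at ade6 controls neither f nor m, so R cannot determine p. To shrink both, cross nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, each allele linked to a different antibiotic marker. Select with both antibiotics and exclude clumps. R then approaches p.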